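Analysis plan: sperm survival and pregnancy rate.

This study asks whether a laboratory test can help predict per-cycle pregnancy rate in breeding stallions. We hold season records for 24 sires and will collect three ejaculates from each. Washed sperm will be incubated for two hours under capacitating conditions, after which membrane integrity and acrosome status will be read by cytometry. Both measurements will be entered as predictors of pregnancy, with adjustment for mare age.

The predictors must represent the whole sample. Motile sperm agglutinate during capacitation and are excluded by gating, so live staining can understate integrity by about 20–30 points and overstate total acrosome reaction. The most vigorous sires could be penalized most, distorting the association with fertility. We will therefore record viability and fix before breaking up clumps.

Staining and detergent incubations will take place in darkness at room temperature.

1. Reserve an aliquot for total motility.
2. Dilute sperm about twentyfold to one million/mL in 1 mL of Dulbecco's PBS with calcium and magnesium.
3. Incubate for 30 minutes with 1 µL of fixable red amine-reactive dye.
4. Add 145 µL of 16% paraformaldehyde and refrigerate for at most six hours. For storage up to 48 hours, substitute wash buffer before refrigerating, because prolonged exposure inflates acrosome reaction.
5. Spin, resuspend in 1 mL of wash buffer (calcium- and magnesium-free PBS with 2 mg/mL BSA), and spin again.
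6. Treat with 200 µL of 1% Triton X-100 for 10 minutes. This high concentration aids dispersal.
7. Add 800 µL of wash buffer, spin, and take up the pellet in 133 µL of Accumax.
8. Stain for 10 minutes with 10 µL of FITC-PSA (about 37.5 µg/mL final, confirmed by titration), add 200 µL of Accumax, and acquire.

Dye-dim sperm will count as membrane-intact and PSA-dim sperm as reacted. Intact, total reacted and live reacted percentages will be reported with motility.

Before modeling, we will calculate percent intact minus percent motile. Deficits well beyond four points, or a gated fraction that rises as motility falls, will prompt microscopy for residual clumps. Support for this preparation comes from few animals, so every sire will be checked. Verified values will be averaged by stallion and entered into a logistic model of pregnancy, with mare age as a covariate and stallion as a random effect.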